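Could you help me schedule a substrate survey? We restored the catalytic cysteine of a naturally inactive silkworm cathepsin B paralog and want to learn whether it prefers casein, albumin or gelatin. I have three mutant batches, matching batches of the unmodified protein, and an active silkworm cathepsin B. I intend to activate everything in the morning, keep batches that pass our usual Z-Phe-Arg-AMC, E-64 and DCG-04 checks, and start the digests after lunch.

Change both the timing and the acceptance rule. A revived paralog may digest itself before lunch, making every protein look like a poor substrate. Its other substitutions may also leave it resistant to E-64 and invisible to DCG-04, so your checks could discard good batches. The evidence for this is narrow, and the steps below will show whether it applies.

1. Align the paralog with active relatives. Loss of Glu245 can prevent Z-Arg-Arg-AMC cleavage, and occluding loop changes may undermine CA-074 binding, so neither reagent is a safe replacement check.

2. Handle each mutant batch and its parent identically. Add substrate blanks, unprocessed zymogen, a pepsin-only mock and your active enzyme.

3. Find the activation peak using immobilized pepsin at pH 4 and room temperature. Sample at 0, 1, 3, 5, 10, 20 and 30 minutes. Stop with 10 µM pepstatin A, spin out the beads and assay each sample immediately.

4. Use 200 µL citrate-phosphate buffer containing about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT. Read for thirty minutes, fit initial slopes and scan pH.

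5. Accept batches whose rates reproducibly rise with processing and concentration while parent and mock remain at background. Check by gel that the parent was processed and persisted. Comparable activity in the parent points to contamination.

6. Characterize inhibition separately with 0.01 to 100 µM E-64 and CA-074. Preincubate inhibitor and vehicle wells for the same fifteen minutes, then divide the blank-subtracted inhibited slope by the blank-subtracted vehicle slope. Weak inhibition or missing labeling does not disqualify a batch.

7. Have the three proteins ready before activating fresh enzyme. Start the digests immediately, keep pepstatin present, and run parent and mock digests alongside.

Rank the substrates by early loss of starting material on gels, across batches. A late plateau may simply mean that the enzyme is gone.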